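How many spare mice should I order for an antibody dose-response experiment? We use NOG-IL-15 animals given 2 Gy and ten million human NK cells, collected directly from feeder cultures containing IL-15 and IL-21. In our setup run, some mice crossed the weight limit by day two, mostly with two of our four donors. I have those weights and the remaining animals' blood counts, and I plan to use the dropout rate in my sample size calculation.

Try to remove that dropout before budgeting for it. Still-activated NK cells cause early weight loss that varies by donor, so extra mice would leave you with a biased set of survivors. Two days before injection, wash every culture and reseed it with no cytokines, omitting IL-15 as well. Extend towards four days if needed and viability permits. Engraftment should be maintained. Lower the irradiation to 0.9 Gy, given four days ahead. Reports are limited and conflicting, so rerun a small pilot with each donor and radiation-only controls, weigh daily, and calculate from that.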